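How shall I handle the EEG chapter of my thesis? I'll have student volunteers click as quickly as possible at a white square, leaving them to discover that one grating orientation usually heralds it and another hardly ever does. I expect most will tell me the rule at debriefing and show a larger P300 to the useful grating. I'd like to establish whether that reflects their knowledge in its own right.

Plain subtraction won't settle it, since the enhancement probably follows cue use. With labs reporting conflicting results, I'll check mine.

Within each rule-reporter, I'll compare gratings on trials with click times under 5 ms apart, then the useful grating's fastest and slowest thirds. Crucially, I'll believe a vanished effect only if equally small unmatched samples from the same people retain it under the same test.

If it survives matching, I'll claim information beyond speed. If only matching removes it and fast trials show bigger P300s, I'll call it performance-linked.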